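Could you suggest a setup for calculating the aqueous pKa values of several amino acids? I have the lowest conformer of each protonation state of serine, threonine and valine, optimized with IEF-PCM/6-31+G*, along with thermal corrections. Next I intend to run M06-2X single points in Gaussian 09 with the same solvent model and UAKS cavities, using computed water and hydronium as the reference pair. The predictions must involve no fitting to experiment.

Keep your geometries, but switch the single points to D-PCM with escaped-charge compensation. Electron density leaks outside the cavity, especially for anions and zwitterions, and your planned setup tends to overestimate pKa. Switching should remove roughly half a unit to one unit of error, but only with compensation on.

Run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, crucially, `ICOMP=4`. Do not enlarge the basis. Treat water and hydronium identically, add thermal corrections, and use pKa = ΔG/1.364 − 1.74 for proton transfer to water (kcal/mol, 298 K, 1 M). The evidence is narrow, so check known values first.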